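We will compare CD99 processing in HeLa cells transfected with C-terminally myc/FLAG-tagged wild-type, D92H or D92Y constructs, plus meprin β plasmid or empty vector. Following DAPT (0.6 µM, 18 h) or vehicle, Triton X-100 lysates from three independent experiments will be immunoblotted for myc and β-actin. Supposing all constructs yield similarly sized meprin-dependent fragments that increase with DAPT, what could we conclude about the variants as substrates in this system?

Your three constructs may differ in expression and surface delivery as well as in residue 92, and β-actin corrects only for loading. Cotransfecting meprin β could also change how much CD99 each culture makes. A twofold difference in available substrate could easily pass for a twofold difference in cleavage, so these errors would not cancel in a ranking of efficiency. They cannot readily explain a fragment that appears with meprin and accumulates with DAPT, however, because each construct is compared with its own empty-vector and vehicle controls.

Similar mobility also need not mean an identical cut. Meprin β favours acidic residues just after the cleaved bond, and CD99 has other aspartates close to position 92. Moving the cut by a few residues would change the fragment by only a few hundred daltons, which an ordinary blot would probably miss. That is a realistic possibility, but it affects the identity of the site and leaves the variants' status as substrates intact.

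Finally, meprin-expressing cells could differ in the activity of other sheddases, such as ADAM10. For that to overturn the reading, an indirect route would have to produce essentially all of the extra fragment. With an overexpressed protease and an accessible acidic sequence that suits it, direct cleavage is the likelier explanation, although the blot formally shows only dependence on meprin.

You could conclude that D92H and D92Y both remain substrates for meprin β-dependent shedding in HeLa cells, and that their membrane-bound C-terminal fragments behave as γ-secretase substrates, as the wild-type fragment does. Asp92 is therefore not essential for this processing sequence under your conditions. You could not conclude that the rates or the exact bonds cut are unchanged. Those claims would need a time course normalised to available full-length CD99 and mass spectrometric mapping of the fragment ends.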